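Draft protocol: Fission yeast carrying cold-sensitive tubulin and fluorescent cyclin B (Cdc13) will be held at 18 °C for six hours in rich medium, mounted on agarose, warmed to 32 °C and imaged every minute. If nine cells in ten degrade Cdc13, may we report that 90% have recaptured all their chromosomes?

Comments: This equates the end of a block with the end of the problem that imposed it. When inhibition diminishes as the problem is resolved, the block may fail early. Here, warming allows piecemeal kinetochore capture, and any cyclin destruction preceding the last capture would inflate your figure.

In budding yeast washed after long nocodazole arrest, cyclin loss doesn't establish attachment. A majority of fully degrading cells can start with Mad2 still localized, probably because the weakened checkpoint yields to noise. Your species and release differ, so treat this as a possibility to test.

1. Film tagged Mad2 with Cdc13, taking stacks through the nucleus.
2. Define a focus threshold from interphase cells.
3. Score Mad2 when sustained cyclin decline begins, and repeat with nearby thresholds.
4. Report cells retaining kinetochore Mad2 as slipping, and only the others as satisfied, noting that Mad2 is a proxy for attachment.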